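Similar detachment scores after mirror gazing and after a nature video might suggest that mirror gazing does little. In fact, watching the video alone in dim light also produces detachment, so both groups have shifted from where they began.

Likewise, nematodes can respond to unmetabolised L-glucose, intended as an osmotic control, much as they do to ordinary glucose. Subtracting one response from the other erases a real effect. In each case, a difference is small because both sides are active.

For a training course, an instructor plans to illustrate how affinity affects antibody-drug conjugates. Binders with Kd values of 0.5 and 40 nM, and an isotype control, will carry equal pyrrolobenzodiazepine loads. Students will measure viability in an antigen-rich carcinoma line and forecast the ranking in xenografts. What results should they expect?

The isotype, like the video and the sugar, is active. Taking its IC50 as 1 nM, occupancy at that concentration, C/(C + Kd), is 67% for the tight binder and about 2% for the other. Nonspecific killing will probably overtake the weaker binder, and students will be tempted to forecast failure.

Yet a moderate binder indistinguishable from isotype in culture can rank first in vivo, so viability should eliminate neither candidate. Both qualify if they bind specifically and internalize. Expect high doses to conceal any difference, and establish the ranking by lowering equimolar doses threefold, with an isotype arm. Follow clearance for at least three weeks and regrowth for six to seven.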